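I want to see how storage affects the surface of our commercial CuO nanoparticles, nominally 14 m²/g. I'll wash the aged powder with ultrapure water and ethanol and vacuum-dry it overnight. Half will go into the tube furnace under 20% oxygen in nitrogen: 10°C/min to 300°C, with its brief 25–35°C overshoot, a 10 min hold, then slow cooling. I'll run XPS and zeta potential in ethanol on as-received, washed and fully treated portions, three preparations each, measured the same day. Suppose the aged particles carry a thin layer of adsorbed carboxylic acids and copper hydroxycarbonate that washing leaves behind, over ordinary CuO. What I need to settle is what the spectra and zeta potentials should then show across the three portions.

As-received and washed portions should look alike, while the heated portion should resemble cleaner CuO. Expect weaker carboxylate/carbonate C 1s (roughly 288–290 eV), weaker O 1s at 531–532 eV relative to lattice oxygen (529.6 eV), and less Cu 2p shoulder near 935 eV. Cu(II) satellites will persist throughout. Zeta potential should shift only after heating, probably positively, although ethanol makes the direction less certain.

Washing leaves the layer, whereas heating in oxygen largely burns off the acids and converts hydroxycarbonate to CuO, removing anionic surface groups. The brief overshoot helps decomposition and is too mild for appreciable sintering or reduction. Some adventitious carbon will return during transfer through air.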